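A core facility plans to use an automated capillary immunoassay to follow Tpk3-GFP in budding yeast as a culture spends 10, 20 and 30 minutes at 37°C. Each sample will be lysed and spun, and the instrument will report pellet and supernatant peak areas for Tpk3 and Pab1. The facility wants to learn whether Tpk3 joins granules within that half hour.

Reading an unchanged Tpk3 ratio as "no recruitment" would overreach. Peak areas reflect what sediments after lysis, whatever the detector. After 30 minutes at 37°C, Pab1 is enriched natively while Tpk3 is not, despite its foci in fixed cells. Crosslinking yields Tpk3 enrichment, so it must precede lysis. Give half of every sample, including unheated controls, 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine. Compare pellet-to-supernatant ratios in both preparations. Since fixation might itself build clusters, film live cells too, and date recruitment from their heat-induced foci.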